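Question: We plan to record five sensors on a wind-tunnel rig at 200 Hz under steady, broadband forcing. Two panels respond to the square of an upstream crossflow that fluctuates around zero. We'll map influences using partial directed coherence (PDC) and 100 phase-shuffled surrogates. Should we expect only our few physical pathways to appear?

Best answer: Your analysis fixes the form of every relationship in advance. When that form is wrong, whatever remains adjustable compensates. Geneticists who impose discrete generations on a continuous culture can fit a strongly favoured mutant's spread nicely while overestimating how often it arises.

PDC imposes linearity and leaves link strengths adjustable. Unable to express your squared responses, it probably recruits other sensors as proxies, so I would suspect extra pathways.

Just two nonlinear couplings can fill a network with false links that pass surrogate testing. Results vary between labs, so check on your rig. Also compute partial mutual information on mixed embedding (PMIME), a nonlinear measure, with lags covering your longest transit time. If PDC is much denser and its edges disagree, distrust its whole map, even far from those panels. PMIME can itself fail if resonances confine coupling to frequency bands, so test both on simulated networks matching your record length and spectra before choosing.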